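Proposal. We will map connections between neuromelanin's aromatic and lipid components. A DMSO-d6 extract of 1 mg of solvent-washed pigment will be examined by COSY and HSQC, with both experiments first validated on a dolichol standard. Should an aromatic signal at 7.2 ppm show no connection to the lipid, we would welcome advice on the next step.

Review. Faulty pulse settings would ordinarily be blamed first, but the standard covers that. My concern is the premise that substances isolated together form one structure, since mere neighbours also survive purification. Brain vessel membrane preparations, for example, carry extracellular matrix, so antibodies selected against them may recognise no cell surface at all.

Loose compounds on the pigment are the equivalent of that matrix, and are prominent because only about 5% of the sample dissolves. You could spend months seeking a bond to something that rinses away, as the first extract's 7.2 ppm peak does.

Return to the pellet. Extract it two or three more times, each by very slow stirring in 0.7 mL for 48 hours, without sonication. Compare water-suppressed spectra of about 8,000 scans at 400 MHz, and add a diffusion experiment. Pursue correlations only for signals that remain and move no faster than the extract's 5.1 ppm dolichol peak.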